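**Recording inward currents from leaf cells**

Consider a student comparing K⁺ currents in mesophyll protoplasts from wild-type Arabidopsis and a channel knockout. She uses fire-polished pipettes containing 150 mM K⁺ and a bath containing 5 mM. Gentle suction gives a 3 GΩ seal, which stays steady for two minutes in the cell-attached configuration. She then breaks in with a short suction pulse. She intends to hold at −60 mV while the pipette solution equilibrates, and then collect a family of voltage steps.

The order of sealing and break-in is worth checking before choosing a holding potential. Arabidopsis leaf protoplasts sometimes pass into whole-cell mode without first making a gigaseal. In that state, a sustained negative voltage often brings on a mounting inward current that ends the recording, and limited laboratory experience favors a command of 0 mV during settling and between pulses.

Here the seal reached several gigohms and stayed there before the student ruptured the patch. She can therefore hold at −60 mV as intended.

After break-in, she should measure capacitance and series resistance, set the compensation, and let the current stabilize as the cell equilibrates. She can then apply her steps, returning to −60 mV for long enough that the current recovers its baseline between them. Access should be checked again at the end.

For analysis, she corrects the voltages for the liquid junction potential and plots steady-state current per unit capacitance. Using the same solutions, hold and timing for both genotypes makes their curves directly comparable.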